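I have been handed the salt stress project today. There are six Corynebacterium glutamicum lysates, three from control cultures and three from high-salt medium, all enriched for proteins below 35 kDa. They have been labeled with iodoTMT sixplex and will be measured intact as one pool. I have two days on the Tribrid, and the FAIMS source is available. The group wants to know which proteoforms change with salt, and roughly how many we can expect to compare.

My main decision is fragmentation. Habit suggests stepped HCD at 30/40/50%, but energies that give readable fragments from whole proteins are too gentle to release their reporters reliably. I could get believable ratios and still have full channel sets for just a quarter of the cysteine-containing hits.

So each precursor gets a CID scan at 25% normalized energy to identify it, plus an HCD scan at 80% to quantify it. That should about double completeness, to around 60%, and is worth losing some 30% of identifications.

What can I promise? The number quantified equals identifications × the fraction containing cysteine × reporter completeness. I will assume 0.4 contain cysteine, since short bacterial proteoforms often lack it. If stepped HCD hypothetically identified 2,000, I would get 2,000 × 0.4 × 0.25 = 200. Paired scans would give 1,400 × 0.4 × 0.6, or about 340.

I will start isolation at 2 m/z, because tighter windows cost signal and wider ones compress ratios more. FAIMS goes on with stepped compensation voltages, as it should add considerable depth and cut interference. I can shift more negative to favor smaller species.

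Afterward, I will have FLASHDeconv merge reporter intensities from every scan, identified or not, whose deconvolved precursor mass agrees within 10 ppm and 30 seconds. I will accept only proteoforms with a cysteine and six reporters. Any reporter signal on cysteine-free hits warns me of co-isolation.

My planning values come from a narrow base and may not fit our instrument. The first injection will therefore tell me actual completeness among cysteine-containing identifications, and I will recalculate. Compression needs its own test, using one proteome at known ratios mixed into another labeled evenly. Gel fractionation of the pool is my fallback, though doubling depth could take seven or eight times the instrument time.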